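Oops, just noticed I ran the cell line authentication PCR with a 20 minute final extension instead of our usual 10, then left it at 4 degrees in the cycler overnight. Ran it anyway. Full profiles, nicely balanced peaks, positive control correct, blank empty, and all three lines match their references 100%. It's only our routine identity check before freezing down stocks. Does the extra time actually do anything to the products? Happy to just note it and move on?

Yes, note it and go ahead with freezing your stocks. The final extension lets the polymerase finish adding an extra A to the end of each product, so each allele runs as one clean peak instead of two a base apart. Another ten minutes just takes that closer to completion, and many STR protocols use 30 to 60 minutes on purpose. It doesn't change the repeat number. A night at 4 degrees is also routine, as the products and their dyes are stable in the cold and dark.

With correct controls and full, matching profiles, there's no reason to repeat anything. "Final extension 20 min instead of 10, held overnight at 4°C, controls passed, results accepted" is plenty for the record.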